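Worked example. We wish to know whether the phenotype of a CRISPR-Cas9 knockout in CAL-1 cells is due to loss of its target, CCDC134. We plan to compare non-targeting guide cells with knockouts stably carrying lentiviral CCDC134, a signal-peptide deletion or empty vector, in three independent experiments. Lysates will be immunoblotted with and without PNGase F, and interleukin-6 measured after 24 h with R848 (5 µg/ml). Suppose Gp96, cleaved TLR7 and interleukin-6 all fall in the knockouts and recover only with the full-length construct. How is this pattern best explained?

The phenotype is due to loss of CCDC134, which most likely acts within the endoplasmic reticulum to maintain Gp96 and thereby support TLR7 maturation and signalling.

Restoring the gene reverses all three defects, which would not be expected if an off-target edit had caused them. The empty vector shows that transduction and selection do not produce the recovery. Failure of the signal-peptide deletion fits a requirement for entry into the secretory pathway, where Gp96 resides.

Lentiviral expression may well exceed the natural level, so could the rescue be an effect of excess protein? For that to mislead us, the knockout would need an unrelated lesion that surplus CCDC134 happened to bypass, correcting all three readouts. That is a remote coincidence. The defects appeared when the natural amount of CCDC134 was removed, and the rescue only has to confirm which loss was responsible. Overexpression might affect how large the recovery is, but it does not alter that attribution.

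The readouts also form a coherent sequence. Gp96 is a chaperone needed for TLR7 to fold and leave the endoplasmic reticulum. With less Gp96, less receptor reaches endolysosomes, where it is cleaved into its active form, so R848 induces less interleukin-6. PNGase F removes N-linked glycans, allowing changes in protein amount to be distinguished from glycan-dependent band shifts. Reinstating full-length CCDC134 restores the chaperone, and the mature receptor and cytokine response follow.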